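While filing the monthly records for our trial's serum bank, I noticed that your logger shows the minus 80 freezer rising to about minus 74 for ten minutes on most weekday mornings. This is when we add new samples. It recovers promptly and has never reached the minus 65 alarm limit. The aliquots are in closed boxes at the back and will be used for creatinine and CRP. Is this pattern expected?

Yes, this is the normal pattern for door openings. The probe responds quickly to incoming warm air, while aliquots in closed boxes at the back warm far less. Creatinine and CRP are both very stable in frozen serum and would be fine even if held at minus 74 continuously.

You can file the records as usual:

- Add a line such as "Brief weekday rises to about minus 74 °C coincide with sample loading, with prompt recovery and no alarms," so a monitor has the explanation.
- No deviation report should be needed unless your protocol or lab manual sets a tighter range.
- Look again if recovery slows over the months or rises appear with the door shut. Ice on the door seal and a dusty condenser filter are the first things to check.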